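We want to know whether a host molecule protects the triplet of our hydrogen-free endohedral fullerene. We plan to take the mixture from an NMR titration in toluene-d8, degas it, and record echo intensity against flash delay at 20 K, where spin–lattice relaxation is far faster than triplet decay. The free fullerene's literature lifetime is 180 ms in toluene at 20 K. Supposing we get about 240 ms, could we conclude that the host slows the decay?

Most people would ask whether you were timing spin relaxation by mistake, but with those timescales so well separated, the slow tail should give the true lifetime.

My concern is that you would be comparing two very slow decays whose surroundings differ in more than the thing under test. Every way of losing an excited state contributes to one summed rate. When the state has hardly any efficient exits of its own, a seemingly trivial change nearby can move that sum appreciably.

Your supposed improvement amounts to only 1.4 s⁻¹, and along with the host you are introducing a deuterated solvent. Both could push the lifetime upward, so you might credit the host with protection that it doesn't provide.

In fact, deuterating the frozen toluene can by itself add about a third to such a lifetime, although the fullerene has no hydrogen. Solvent C–D vibrations are probably poorer energy acceptors, but that explanation is unproven and the size is only a rough guide. It is still enough to account for your entire effect.

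Prepare free fullerene in the same toluene-d8, degassed and frozen exactly like the mixture. Allow for about 250 ms in both, flash at 0.4 Hz, and scan delays to at least five lifetimes. Fit the thermalized tail separately from the early polarization loss, and check that halving the flash rate leaves the fit unchanged. Attribute to the host only the difference in 1/τ between those matched tubes.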